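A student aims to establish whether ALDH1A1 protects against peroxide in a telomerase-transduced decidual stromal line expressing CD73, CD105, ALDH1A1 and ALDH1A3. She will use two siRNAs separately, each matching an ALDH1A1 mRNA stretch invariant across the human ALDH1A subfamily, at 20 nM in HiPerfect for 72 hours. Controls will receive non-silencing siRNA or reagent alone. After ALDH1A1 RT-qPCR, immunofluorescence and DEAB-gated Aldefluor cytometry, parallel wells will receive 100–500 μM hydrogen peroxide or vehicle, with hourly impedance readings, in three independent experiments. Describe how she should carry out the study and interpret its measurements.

An siRNA silences transcripts carrying its target sequence. Both chosen sequences are shared with ALDH1A3, which these cells express, so both siRNAs should deplete both enzymes. Their agreement would therefore not demonstrate specificity. ALDH1A1 RT-qPCR and immunofluorescence would miss the additional knockdown, while Aldefluor detects both enzymes and DEAB inhibits both. ALDH1A3 could also plausibly affect peroxide survival through aldehyde clearance.

She should first redesign two siRNAs against unique ALDH1A1 regions, then confirm at 72 hours that ALDH1A1 mRNA and protein fall while ALDH1A3 is preserved. Substantial Aldefluor activity may remain. She should normalise impedance to pretreatment values and each group's vehicle wells, then compare peroxide dose responses with the non-silencing control across the three experiments. A viability assay would confirm that falling impedance reflects death.

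Greater sensitivity with both selective siRNAs, ideally reversed by siRNA-resistant ALDH1A1, would show that ALDH1A1 is protective. With the present siRNAs, it would support only a protective role for ALDH1A1, ALDH1A3 or both.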